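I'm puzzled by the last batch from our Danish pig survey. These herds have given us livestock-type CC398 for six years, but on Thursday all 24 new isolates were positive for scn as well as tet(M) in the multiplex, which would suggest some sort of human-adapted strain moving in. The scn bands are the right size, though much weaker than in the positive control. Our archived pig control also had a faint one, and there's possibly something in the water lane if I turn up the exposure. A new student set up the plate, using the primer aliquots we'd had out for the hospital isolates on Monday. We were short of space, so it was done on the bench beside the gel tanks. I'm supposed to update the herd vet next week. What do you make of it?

This is almost certainly PCR contamination. Your archived pig control cannot have gained scn in the freezer, and weak bands in all 24 isolates, perhaps with one in the water, suggest a trace of template throughout the plate. A real carrier should give a band about as strong as the positive control. Treat the whole run as invalid.

The likeliest sources are scn amplicon from the gel area and primer aliquots contaminated during Monday's hospital work. Splashing from the positive control is less likely, as it is usually patchy. Discard the opened primers, water and master mix, and clean the bench, racks and pipettes with fresh 10% bleach, leaving it for ten minutes before rinsing. Ethanol will not destroy the DNA.

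Repeat in an area that never sees PCR products, with fresh reagents, filter tips and pipettes that have not loaded gels. Keep the usual cycle number, scatter three or four water controls across the plate, and add the positive control last. Since the DNA tubes may have been opened at that bench, make new preps from single colonies, including the pig control and an extraction blank. To find the source, keep the old primers back long enough to run water reactions with old and new aliquots side by side. Bands with only the old ones implicate the aliquots, while bands with both point to the stocks, equipment or workspace.

I expect the isolates to come back tet(M) positive and scn negative. If any retains a strong scn band with clean controls, sequence it, because livestock CC398 does occasionally reacquire the phage carrying scn without being a new human strain.

The repeat should take two or three days, in time for the vet. If it slips, say that typing is being repeated after a control failure and that there is no reliable evidence of a change in the herds. It is also worth rechecking anything else run with those aliquots.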